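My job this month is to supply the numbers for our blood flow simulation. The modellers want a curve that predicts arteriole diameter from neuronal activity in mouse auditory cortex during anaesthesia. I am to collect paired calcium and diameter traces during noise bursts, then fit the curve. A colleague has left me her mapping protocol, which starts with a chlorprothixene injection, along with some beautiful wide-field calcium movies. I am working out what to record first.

Those movies cannot vouch for the vessels. Chlorprothixene can leave wide-field calcium looking intact while nearly silencing dilation, so my fitted gain could approach zero and spoil the simulation.

I will drop the injection and maintain about 1% isoflurane, which slows dilation but preserves or boosts it. Above roughly 1.5%, it reportedly weakens. I will record long enough to catch the late peak and label the curve as specific to isoflurane. Since reports conflict, I will fit nothing until my pilot shows sound-driven widening well above silent-trial variation.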